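Dear student,

The YAP mutant S94A is meant to reveal which responses need this gene regulator's partner, TEAD. Unfortunately, it also weakens association with a second partner, SRF, so TEAD can be declared essential for responses that really depend on SRF.

Microbiologists meet something similar when they block phosphorylation of a kinase's tail by changing tyrosine to phenylalanine. The change can imitate phosphorylation instead, probably because both break the same contact between subunits. Neither edit does just one job.

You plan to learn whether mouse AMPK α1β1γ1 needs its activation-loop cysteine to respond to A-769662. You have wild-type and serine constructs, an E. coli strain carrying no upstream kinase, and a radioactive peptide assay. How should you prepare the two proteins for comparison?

You too are altering a part that other functions may share, and their failure would inflate its apparent importance. Your counterpart to SRF could be autophosphorylation, whose loss would make the drug seem to need the cysteine itself.

In the human complex, C176S abolishes the roughly 60% β1-Ser108 phosphorylation acquired in bacteria, while leaving the enzyme activatable. That phosphate stabilises the drug pocket. For mouse this is only a suspicion, so blot both untreated proteins for pSer108 and total β1. If they differ, give both CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation stop rising, and verify equal occupancy before adding drug.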